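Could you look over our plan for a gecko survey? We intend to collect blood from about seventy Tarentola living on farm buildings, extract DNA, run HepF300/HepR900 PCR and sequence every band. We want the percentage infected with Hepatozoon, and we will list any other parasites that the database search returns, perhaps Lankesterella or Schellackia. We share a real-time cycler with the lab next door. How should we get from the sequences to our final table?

Ordinarily you would give each gecko the name of its best match, but that treats finding one parasite as excluding another. In a few Podarcis co-infections, these primers have given a clean eimeriorinid (Schellackia or Lankesterella) trace despite Hepatozoon being present. Take the same precaution with geckos.

Enter every such read as "eimeriorinid present, Hepatozoon undetermined", and retest the extract by melt-curve qPCR with JM4_F/JM5_R. Include a blank and a known Hepatozoon positive, and locate the Hepatozoon peak, near 81°C, with your own standard. That peak establishes a co-infection, whereas amplification alone could come from the eimeriorinid. Mixed samples add a peak roughly 1–2.5°C higher, which you should verify by sequencing. With working controls and no Hepatozoon peak or sequence, write "not detected".

Because you want a percentage, put all the other geckos through the qPCR too. In Podarcis, the conventional PCR misses about a quarter of the infections qPCR finds, far more than eimeriorinid reads explain. With P positives and U unresolved among N geckos, report detected prevalence as P/N to (P+U)/N.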